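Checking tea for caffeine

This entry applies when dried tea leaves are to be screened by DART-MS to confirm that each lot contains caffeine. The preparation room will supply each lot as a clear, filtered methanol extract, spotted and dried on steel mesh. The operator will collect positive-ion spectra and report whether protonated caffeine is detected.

What enters the gas here is a clear extract dried on mesh, with no leaf left in it. Pieces of dried leaf can scorch and shed into the interface, which is why they are screened inside a clamped filter-paper cone. These spots have no fragments to shed and need no cone, so use the ordinary mesh procedure.

1. Load the laboratory's usual positive-mode method for mesh and check mass calibration, because the assignment relies on the measured mass.
2. Run a dried methanol blank, so that ions from solvent and mesh can be recognised.
3. Run a caffeine standard dried on mesh to show that the instrument responds, and follow it with a blank.
4. Place the supplied mesh uncovered in its holder, with the spots on the gas axis, so that gas passes through each deposit.
5. Acquire every spot under the same conditions, with blanks between lots so that each signal can be traced to its source.
6. Report caffeine as detected wherever the ion matches the standard and stands clearly above the blank.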